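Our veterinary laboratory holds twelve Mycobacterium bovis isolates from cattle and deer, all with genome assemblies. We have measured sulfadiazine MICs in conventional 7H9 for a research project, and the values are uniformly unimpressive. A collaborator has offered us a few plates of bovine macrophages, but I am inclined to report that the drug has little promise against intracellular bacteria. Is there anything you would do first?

Search those assemblies for truncations in metH. In M. tuberculosis strains such as CDC1551, a faulty MetH leaves MetE as the only enzyme recycling methylfolate. Vitamin B12 switches MetE off, so usable folate runs short and sulfonamide MICs plunge. Host cells seem to deliver that vitamin, but your medium contains none. Isolates that look alike on your plates could therefore behave very differently in macrophages.

Retest any suspect isolate beside one with intact MetH, using plain broth, broth with 1 µM cyanocobalamin, and broth with cyanocobalamin plus 1 mM L-methionine. Protect the plates from light and increase B12 until the endpoint levels off. Accept an MIC only when its matching drug-free well grows.

Divide each plain-broth MIC by its B12 counterpart. Look for a large ratio confined to the defective isolates. If methionine fails to abolish the shift, amino acid starvation alone is an unlikely explanation.

Applying this to your M. bovis isolates is an extrapolation. Check it with macrophage colony counts for both genotypes at 0 and 72 hours, with and without drug, in serum-containing medium.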